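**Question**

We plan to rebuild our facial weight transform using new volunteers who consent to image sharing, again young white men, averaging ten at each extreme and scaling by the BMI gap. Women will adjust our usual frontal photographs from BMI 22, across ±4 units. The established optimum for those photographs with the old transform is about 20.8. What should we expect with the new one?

**Best answer**

You're replacing something that all the earlier measurements shared, so their error bar alone can't answer this. In auditory neuroscience, for instance, the network layer that best matches a brain region can hold across listeners and still change with the scoring metric.

For such a jump, though, the replaced ingredient must strongly influence the answer. In this task, stimulus format does: 3D heads shown front and half-profile together come out some 1.4 BMI units heavier than frontal photographs, with no slimming left. You are keeping frontal photographs. With this population and starting weight, swapping the men behind the transform shifts the mean by only about 0.1 to 0.2.

Expect roughly 20.6 to 21.0, with some sampling noise. Build the transform as planned and use your normal test against 22.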